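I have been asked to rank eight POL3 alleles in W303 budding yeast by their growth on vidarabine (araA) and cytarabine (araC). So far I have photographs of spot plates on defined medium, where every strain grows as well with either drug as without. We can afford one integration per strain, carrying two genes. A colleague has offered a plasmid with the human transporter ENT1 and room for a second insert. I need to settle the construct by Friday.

What stops these drugs from working? On suitable medium, yeast takes up enough of both but performs the first phosphorylation poorly. ENT1 would waste a slot, leaving one kinase to cover both drugs. Deoxycytidine kinase (DCK) handles araA poorly, and yeast's own adenosine kinase won't fill the gap.

So both slots go to human kinases: adenosine kinase (ADK) for araA and DCK for araC. I'll integrate them at LEU2, under the TEF1 and ADH1 promoters respectively. The plates must lack thiamine, adenine, uracil and leucine, which means repairing ade2 and ura3 too.

I'll titrate each drug from around 10–20 μM on the engineered parent, a kinase-free strain and an engineered Pol δ proofreading mutant, following threefold dilution spots for five days. I want a dose that inhibits the mutant and spares the parent.

Before ranking alleles, I'll blot for both kinases, since uneven expression could imitate a polymerase defect. Gemcitabine, my specificity control, should inhibit parent and proofreading mutant similarly. ENT1 comes back only if sensitivity stays weak despite confirmed expression.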